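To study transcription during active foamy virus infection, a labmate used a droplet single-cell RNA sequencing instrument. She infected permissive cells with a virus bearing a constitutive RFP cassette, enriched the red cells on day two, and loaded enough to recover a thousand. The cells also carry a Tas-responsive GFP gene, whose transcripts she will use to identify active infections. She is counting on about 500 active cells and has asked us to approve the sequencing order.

Constitutive RFP marks genomes whether or not they express Tas, and most may be silent or defective even in permissive cells. Her library could therefore hold nearer 100 active cells than 500.

The number to recover equals the target divided by the active share, so a share of 0.1 calls for 5,000 red cells. That share is only a rough guide from one system, and she should check GFP in a parallel culture before ordering. If she needs only active cells, she can instead sort double-positives, giving up the comparison with inactive infections.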